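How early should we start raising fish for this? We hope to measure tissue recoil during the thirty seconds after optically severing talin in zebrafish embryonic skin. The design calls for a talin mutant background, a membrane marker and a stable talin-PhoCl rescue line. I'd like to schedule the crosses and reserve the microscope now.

Leave room for a pilot, because months of breeding rest on an unverified assumption about how fast a loaded link opens. If release outlasts the observation window, a structure under tension looks slack. You could raise the whole line only to infer, wrongly, that talin bears little force there.

In cultured cells, talin's tension doesn't ensure quick release: PhoCl and PhoCl2c both fail to cause collapse at roughly 1,000 mW/cm². The cause is unknown, so for fish this is a suspicion.

Before committing, transiently express talin halves joined by AsLOV2(V416L)-Zdk2. In culture, this slow-rebinding pair bears talin's loads well enough to support spreading in darkness and disconnects under 458 nm pulses near 3 mW/cm². Embryos may need a different dose. Look for rescue in the dark, separation of the tagged halves within your window, and no response in a light-insensitive control. Schedule the crosses once a construct passes all three.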